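Dear student,

Seeing nitrite rise in a dilute culture fed benzene and nitrate, you might decide that benzene was being eaten. Early on, it may be untouched. Other microbes are probably making the nitrite while living on the medium's vitamins.

You might equally take fluid drunk minus urine passed as water restored to an athlete. After a rich milk drink, some of that water is actually lost in stool. Both calculations give one process the credit for several.

Keep them in mind for your calibration.

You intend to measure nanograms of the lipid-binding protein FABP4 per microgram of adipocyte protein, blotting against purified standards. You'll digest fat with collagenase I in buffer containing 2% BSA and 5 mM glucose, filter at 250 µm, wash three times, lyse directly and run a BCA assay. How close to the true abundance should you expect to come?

Your numerator is specific, but your denominator accepts all comers and grows with each. Residual albumin adds to it as the other microbes add nitrite and stool adds to apparent retention. Expect an underestimate, however good your standards. Were albumin a third of the measured protein, you would report two-thirds of the true abundance.

You can't count on washing, because BSA stays with adipocytes through three additional rinses. As you're lysing directly, make every buffer without it, starting with the digestion: 0.05% collagenase I for 45–60 minutes at 37°C. Cell recovery seems not to suffer, though that is barely tested. Prepare your first biopsy both ways, compare recovery, probe for BSA, and take your abundance figure from the albumin-free half.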